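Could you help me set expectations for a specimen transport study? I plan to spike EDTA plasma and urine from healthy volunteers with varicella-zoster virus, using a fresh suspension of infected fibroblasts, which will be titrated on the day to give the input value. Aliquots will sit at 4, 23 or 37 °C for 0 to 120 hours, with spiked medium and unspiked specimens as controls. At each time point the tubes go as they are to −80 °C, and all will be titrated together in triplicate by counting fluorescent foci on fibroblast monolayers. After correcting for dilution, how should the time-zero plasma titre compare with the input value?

I start with what carries the infectivity in this spike. Varicella-zoster virus in culture is overwhelmingly cell-associated, so the fresh titre mostly counts living infected fibroblasts that settle on the monolayer and pass virus directly to their neighbours. The input gets measured with those cells intact, whereas even the time-zero tube goes through −80 °C without cryoprotectant.

Could that loss be modest? I would need most cells to survive, and plasma protein offers too little protection for that. Rupturing them releases little infectious virus, and what emerges is labile. Most adult donors also have antibody that can neutralise it. Freezing every tube once does not cancel the problem, because survival will differ between plasma, urine and medium, and counts may start too near the detection limit to show decay.

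I also wonder about EDTA, which can lift fibroblasts when plasma is applied nearly neat. Dilution in calcium-containing medium should largely fix that, although it costs sensitivity just when few foci remain. The unspiked plasma will reveal any monolayer damage.

So I expect time-zero plasma to fall far below input, by roughly two logs or more, and possibly to give no foci. The frozen medium control should drop sharply too. That gap would mainly reflect freezing, with little to say about transport. I would titrate each time point fresh, washing the cells out of the specimen first, and use a fresh time zero in each matrix as the baseline. If batching is essential, I would first compare fresh aliquots with ones frozen slowly in about 10% DMSO.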